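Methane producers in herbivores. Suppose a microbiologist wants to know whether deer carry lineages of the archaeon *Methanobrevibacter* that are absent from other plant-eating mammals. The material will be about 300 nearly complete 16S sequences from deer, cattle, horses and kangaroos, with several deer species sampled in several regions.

A lone tree can mislead. For marine *Endozoicomonas*, large likelihood, parsimony and Bayesian 16S trees conflict on about two-thirds of their splits, even with one gene copy type, yet share several host-specific clades. Build all three from one alignment, first keeping one type as a precaution if copies diverge.

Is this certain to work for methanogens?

No. The pattern is established only in *Endozoicomonas*, and the benefit of copy filtering is unproven even there. Measure how many splits your own trees don't share. Then claim deer specificity only for clades found in all three and drawn exclusively from deer of several species and regions.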